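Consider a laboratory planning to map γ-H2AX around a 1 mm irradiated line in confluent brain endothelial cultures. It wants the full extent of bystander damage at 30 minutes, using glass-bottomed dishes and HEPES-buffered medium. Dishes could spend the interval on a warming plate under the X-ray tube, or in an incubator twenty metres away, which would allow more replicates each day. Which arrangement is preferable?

The choice determines whether the liquid over the cells stays at rest while a signal crosses the culture. Resting liquid retains whatever cells secrete close to their surfaces. When those secretions prompt further secretion, the response can advance beyond the reach of simple diffusion. Agitation probably takes more from this process by dilution than it adds by transport.

In this case the irradiated line starts the process, the surrounding endothelium appears to renew it, and the twenty-metre walk supplies the agitation. The incubator option is therefore likely to make the affected zone look weaker or narrower. Extra replicates would only sharpen a biased estimate, and carried shams contain no induced signal with which to track the loss.

The warming plate is preferable, because moving dishes can decrease bystander damage as far as 1.5–3 mm from the field. Complete all additions before exposure, leave the dish and its medium alone for 30 minutes, and fix on the spot. The available evidence is slender and gives no conversion between the two arrangements. A laboratory obliged to use the incubator should measure the difference itself, with matched shams and equal fixation times, or describe its map as a probable underestimate.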